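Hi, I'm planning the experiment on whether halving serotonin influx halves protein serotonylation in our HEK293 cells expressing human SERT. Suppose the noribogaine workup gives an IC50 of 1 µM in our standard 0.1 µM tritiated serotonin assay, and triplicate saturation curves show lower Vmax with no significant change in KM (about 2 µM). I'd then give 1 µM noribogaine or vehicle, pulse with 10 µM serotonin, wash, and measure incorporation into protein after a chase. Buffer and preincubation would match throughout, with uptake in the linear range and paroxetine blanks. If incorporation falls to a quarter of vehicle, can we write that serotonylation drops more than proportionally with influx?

The IC50 comes from 0.1 µM serotonin, twentyfold below KM, where uptake reports mainly Vmax/KM. The pulse is at five times KM, where it reports mainly Vmax. Calling a fall to one quarter disproportionate requires the same 50% inhibition in both regimes.

Do the saturation curves guarantee that? Lower Vmax argues against simple competition, and pure noncompetitive inhibition would indeed halve uptake at every concentration. But a nonsignificant KM change in triplicate does not establish an unchanged KM, particularly when the inhibited curve has less signal.

Is there a reason to expect a shift? Noribogaine, like ibogaine, favours inward-facing SERT. Serotonin drives the transporter through its cycle and can increase the population of that state, so inhibition may strengthen as substrate rises. That would lower KM along with Vmax, and it would bias the result towards the very conclusion proposed.

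How much would it matter? If KM fell from 2 to 1.4 µM, a dose halving uptake at 0.1 µM would leave about 37% at 10 µM. If it fell to about 0.85 µM, it would leave 25%, making the incorporation result exactly proportional. Tight curves might exclude the larger shift, but the significance test alone does not, and error in the IC50 adds further uncertainty.

Matched buffer and preincubation remove differences in ions and drug equilibration. Linear uptake makes the measurement a rate, and paroxetine blanks account for entry outside SERT. None of these establishes the fractional inhibition during the pulse.

So the sentence is not yet justified. Measure tritiated serotonin uptake at 10 µM, with 1 µM noribogaine or vehicle, in parallel wells stopped at the end of the actual pulse. If influx is near half and incorporation is clearly lower, allowing for error in both, report a more than proportional fall under noribogaine. If influx is also near a quarter, report the result as consistent with proportionality, and retitrate the drug at 10 µM serotonin to test a true halving.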